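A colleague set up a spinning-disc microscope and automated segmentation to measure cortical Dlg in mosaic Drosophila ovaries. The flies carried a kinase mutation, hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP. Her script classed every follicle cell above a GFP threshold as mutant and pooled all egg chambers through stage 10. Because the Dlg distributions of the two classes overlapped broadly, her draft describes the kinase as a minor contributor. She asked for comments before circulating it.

The script's genotype calls need fixing before that conclusion can stand. Beginning at stage 6, Gal80 may fail to silence actin-Gal4, probably because the driver becomes too strong. Software then files normal cells as mutant, just as a person would. If half the green class is non-mutant, the apparent effect is roughly halved.

Add a stage label to each chamber and rerun the analysis on stage 5 and younger. Evidence for this boundary is an unquantified observation from a single lab, so also run matched FLP-free ovaries through the pipeline, stage by stage. Raising the threshold is justified only if it separates leaky cells from independently verified mutants.

For older tissue, identify clones by absence of ubiquitin-driven nuclear GFP. Those calls need inspection too, because handling damage can erase GFP and Dlg together in cells that segment perfectly well. Use gentle needle dissection and postpone pipetting until after fixation. Look for twin spots, flag residual GFP or dim neighbouring nurse cells, and test whether the script finds supposed clones in identically handled ovaries that cannot make any.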